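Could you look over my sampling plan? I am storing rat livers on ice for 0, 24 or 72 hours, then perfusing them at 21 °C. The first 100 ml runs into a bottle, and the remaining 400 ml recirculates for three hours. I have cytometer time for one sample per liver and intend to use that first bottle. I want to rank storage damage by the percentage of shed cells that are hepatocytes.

Spend your cytometer time on the recirculated perfusate. Severely injured livers give up their intact hepatocytes late, so in the first bottle your 72-hour group could read roughly eightfold below your 24-hour group and seem better preserved.

Keep diverting that bottle. At three hours, before any fresh flush, mix and collect the reservoir, which holds cells shed throughout recirculation. Stain within an hour, calculate 100 × hepatocytes / all nucleated cells, and report absolute counts too. The evidence is limited, so rank only groups, and check that the share rises with aspartate aminotransferase.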